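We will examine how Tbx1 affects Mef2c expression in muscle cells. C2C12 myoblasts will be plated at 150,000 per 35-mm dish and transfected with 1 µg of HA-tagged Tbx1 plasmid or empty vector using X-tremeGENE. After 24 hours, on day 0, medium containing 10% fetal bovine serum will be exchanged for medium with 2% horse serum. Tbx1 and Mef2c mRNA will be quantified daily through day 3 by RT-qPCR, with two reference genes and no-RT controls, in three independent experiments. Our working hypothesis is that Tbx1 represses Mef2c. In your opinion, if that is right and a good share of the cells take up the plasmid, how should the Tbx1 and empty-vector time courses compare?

Serum withdrawal normally drives C2C12 cells to differentiate, so Mef2c should start low and rise over the following three days. The empty-vector dishes share the reagent, DNA load and medium change, so those effects should largely cancel. What remains is Tbx1 and its consequences.

One such consequence could be a general delay in differentiation, which would lower Mef2c without Tbx1 acting on the gene itself. This is plausible, but it would push the result in the predicted direction. It also overlaps with the hypothesis, since Mef2c itself promotes differentiation. It therefore limits claims about direct repression without changing the expected curves. Measuring myogenin and myosin heavy chain in the same RNA would show how broad the effect is.

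Transient expression also affects only one side of the comparison, because untransfected cells will induce Mef2c normally and dilute any repression. As a rough illustration, 80% repression in half the cells gives a 40% fall across the dish. Erasing the difference would require poor uptake or rapid loss of expression. Good uptake is assumed here, and division slows in low serum, so useful expression should last through much of the time course.

If the hypothesis is right, Tbx1 mRNA should be far above the control level on day 0, probably peaking around days 0 to 1 and then declining while remaining elevated. Mef2c should climb clearly with empty vector, and rise later or less steeply with Tbx1. The gap may be small on day 0, when there is little expression to repress, and should be clearest around days 2 to 3, possibly narrowing as Tbx1 fades. A partial reduction is the expected result, and would support negative regulation of Mef2c by Tbx1, whether direct or indirect.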